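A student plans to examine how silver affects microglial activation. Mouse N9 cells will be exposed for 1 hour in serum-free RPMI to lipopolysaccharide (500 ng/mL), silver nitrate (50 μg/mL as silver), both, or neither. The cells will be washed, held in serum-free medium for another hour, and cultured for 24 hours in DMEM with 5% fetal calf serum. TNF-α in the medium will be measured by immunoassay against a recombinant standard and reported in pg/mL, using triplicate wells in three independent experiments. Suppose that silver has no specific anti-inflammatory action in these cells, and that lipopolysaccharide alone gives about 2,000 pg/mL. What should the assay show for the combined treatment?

The TNF-α concentration you measure depends on both how strongly each cell responds and how many cells survive to secrete, so I would first check the silver dose. At 50 μg/mL, silver is about 460 μM. Silver salts typically damage cultured mammalian cells at roughly a few to a few tens of micromolar, by binding thiols and disrupting membranes and mitochondria. Your dose is at least tenfold higher, with no serum protein present to bind it.

Could the chloride in RPMI, or the short exposure, rescue the cells? Much of the silver will precipitate as silver chloride, leaving free ion far below the nominal dose. However, soluble chloride complexes remain available, and the precipitate replenishes them as cellular thiols take silver up. Fine particles can also settle on microglia or be engulfed, and so survive the wash. Uptake is fast, and washing or adding serum later won't reverse the injury. Losing half the cells could roughly halve the signal, and I would expect considerably greater loss here. Because TNF-α must mostly be newly made over the following hours, dying cells won't release a store that makes up the difference.

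The combined treatment should therefore read far below 2,000 pg/mL, probably near the untreated baseline or the detection limit, even though silver has no specific anti-inflammatory action. The exact value needs measuring, but the fall would reflect toxicity. Have the student run a silver dilution series extending well below 1 μg/mL, on the same schedule, with and without lipopolysaccharide. Count live and dead cells shortly after exposure and at 24 hours, and avoid relying on LDH release, since silver can inhibit that enzyme. Then compare TNF-α only at doses that preserve viability, because normalizing to cell number won't rescue a mostly dead culture.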